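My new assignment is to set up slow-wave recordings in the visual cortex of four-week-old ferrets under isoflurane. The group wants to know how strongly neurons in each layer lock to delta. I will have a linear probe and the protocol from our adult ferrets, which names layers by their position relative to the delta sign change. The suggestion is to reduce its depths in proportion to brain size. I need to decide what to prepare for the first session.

I should locate the sign change in two or three kits and tie it to anatomy before naming any layers. In urethane-anaesthetised rat hindlimb cortex, it sits in IV–V at two weeks and II–III in adulthood, so scaling down moves an electrode the wrong way. Ferrets under isoflurane could differ again, which rules out borrowing the rat numbers too.

Under our own anaesthetic conditions, I will record across the whole cortex against a neck wire, measure the reversal from the pia, and find its layer on shrinkage-corrected dye tracks. The first session goes to that calibration.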